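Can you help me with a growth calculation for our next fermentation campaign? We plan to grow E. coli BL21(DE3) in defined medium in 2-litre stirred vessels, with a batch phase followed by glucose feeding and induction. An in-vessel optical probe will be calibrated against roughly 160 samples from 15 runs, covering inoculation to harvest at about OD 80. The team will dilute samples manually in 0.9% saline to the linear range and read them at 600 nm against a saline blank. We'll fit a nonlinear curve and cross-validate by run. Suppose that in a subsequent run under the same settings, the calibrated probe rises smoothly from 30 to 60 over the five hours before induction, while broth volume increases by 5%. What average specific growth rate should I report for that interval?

I need the growth of total biomass, so I have to combine the concentration change with the volume change. First, though, can I trust the probe's doubling?

Dense cultures need dilutions of a hundredfold or more, and operators will differ, perhaps by roughly 5 to 10% per sample. With about 160 samples across 15 runs, that scatter should largely average out of the curve, and cross-validation by run will expose poor transfer between runs. A constant proportional bias cancels in a ratio. Even a 5% distortion of the ratio itself would move my answer by only 0.01 per hour.

I also wonder about bubbles and flattening of the optical response at high density. However, 30 to 60 lies inside the nonlinear calibration, the settings are unchanged, and the trace is smooth and precedes induction, so I see no reason to expect a substantial distortion.

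Total biomass therefore rises by a factor of (60/30) × 1.05 = 2.10, and the average specific growth rate is ln(2.10)/5 = 0.148 per hour. I'd report about 0.15 per hour, described as OD-based and volume-corrected, which corresponds to a doubling time of about 4.7 hours. Using concentration alone would give 0.139 per hour, slightly understating growth because the feed dilutes the culture.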